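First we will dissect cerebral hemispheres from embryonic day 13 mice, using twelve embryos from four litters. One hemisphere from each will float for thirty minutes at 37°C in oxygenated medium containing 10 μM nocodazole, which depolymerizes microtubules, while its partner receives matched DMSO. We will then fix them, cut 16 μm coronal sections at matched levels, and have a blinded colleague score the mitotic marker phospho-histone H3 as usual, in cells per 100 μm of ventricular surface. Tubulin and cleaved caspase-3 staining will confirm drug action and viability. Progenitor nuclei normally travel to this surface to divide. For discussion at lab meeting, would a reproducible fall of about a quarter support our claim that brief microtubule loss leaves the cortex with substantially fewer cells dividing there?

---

Nuclei need microtubules to reach the ventricular surface, so fewer arrivals under nocodazole is plausible. But would that lower the count within thirty minutes? The number present reflects both arrivals and departures. In controls, these roughly balance. Nocodazole also destroys the spindle and activates its checkpoint, so cells already in mitosis stay there and remain positive for phospho-histone H3. Even if arrivals stopped instantly, the count should hold about level, and any continued entry would raise it. Blocked migration alone therefore struggles to explain a fall.

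Could the arrested cells have died? Losing a quarter within half an hour is implausibly fast for apoptosis, and caspase staining covers that possibility. Could sampling explain it? Paired hemispheres, matched levels and blinded scoring across four litters make a reproducible accident unlikely.

That leaves me wondering about the denominator. Cells per 100 μm tracks cell number only if the surface keeps its size. These hemispheres float freely, and their shape depends on a balance between actomyosin tension and microtubule support in long radial cells. Removing microtubules can change that balance within minutes. If the wall thins and spreads, or its curvature changes, the same mitotic cells could occupy more surface. How much would be needed? With section thickness fixed, the score is effectively a density per area. A fall to three quarters requires a third more area, or only about fifteen percent stretching in each direction. That could pass unnoticed, and pairing would not cancel it because only the treated partner would deform. I cannot be sure that the tissue moves in this direction, but the proposed score cannot exclude it.

At lab meeting I would say, with fair confidence, that this fall alone would not support the claim. Measure the full ventricular contour in both partners, and estimate total surface mitoses per hemisphere from evenly spaced sections through the cortex. Only a fall in that total would justify saying that fewer cells are dividing there.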